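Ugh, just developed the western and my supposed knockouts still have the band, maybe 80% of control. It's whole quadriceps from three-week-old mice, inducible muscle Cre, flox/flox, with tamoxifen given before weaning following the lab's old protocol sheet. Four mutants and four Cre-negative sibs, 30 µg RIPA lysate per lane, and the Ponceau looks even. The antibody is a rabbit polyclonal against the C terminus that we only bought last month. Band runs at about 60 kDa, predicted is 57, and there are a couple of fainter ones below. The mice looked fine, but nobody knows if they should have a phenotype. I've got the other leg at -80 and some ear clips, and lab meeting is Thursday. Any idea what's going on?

My best bet is incomplete recombination, with the new antibody a close second. This blot can't separate them, but the other leg can by Thursday.

- Tamoxifen may have been underdelivered, especially if it went through the mother's milk. Check the sheet's route, dose and pup age, and whether the drug fully dissolved. A single maternal dose can delete very little in kidney after the first week. Muscle may differ, so measure recombination of your own gene at each induction age you use. Next time, dose pups directly at about 50 mg/kg for three to five days, if your animal protocol allows.
- The band may be something else. Running at 60 rather than 57 kDa is fine, but doesn't establish identity. Check whether either fainter band disappears in the mutants, then try an independent antibody or a knockdown lysate.
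- The protein may outlast the deletion, particularly if dosing ended only a week or so before harvest. Wait three to four weeks next time.
- Untargeted nuclei may supply it. Quadriceps contains plenty of non-muscle cells, and at this age satellite cells are still adding unrecombined nuclei to fibres. Staining sections shows which cells have the protein, and later induction reduces the satellite cell problem.

Powder the frozen leg and split it for DNA, RNA and protein, saving a piece for sections. Run a PCR across both loxP sites for the recombined allele, and RT-qPCR with one primer inside the floxed exon. Use the ear clips to reconfirm Cre and flox genotypes, since they can't tell you about deletion in quadriceps.

Little or no recombined product means induction failed. A clear product with plenty of transcript left suggests partial deletion or untargeted nuclei. If the transcript is mostly gone, suspect the antibody or a long-lived protein. Also check whether your deletion is in frame, because losing a small exon could leave a nearly full-size protein with its C terminus intact.

For lab meeting, present it as a knockout still being validated. With four per group, 80% may be indistinguishable from control, and the healthy mice tell you nothing yet.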